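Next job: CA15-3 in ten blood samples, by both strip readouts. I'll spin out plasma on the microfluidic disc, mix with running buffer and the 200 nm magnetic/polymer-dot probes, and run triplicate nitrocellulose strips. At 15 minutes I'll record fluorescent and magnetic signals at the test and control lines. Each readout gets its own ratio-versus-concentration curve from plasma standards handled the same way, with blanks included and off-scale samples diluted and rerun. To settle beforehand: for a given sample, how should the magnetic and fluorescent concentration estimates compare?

At 15 minutes, some 200 nm probes may still be moving through the membrane, so the test-to-control ratio may not have reached its final value. To bias a concentration, however, the samples would have to be read at a different stage of development from the standards. Here both are plasma, run in the same buffer and read at the same time, so incomplete development is built into the curves. Both signals also come from the same particles on the same lines, and a slightly slow strip would shift them together. The fixed 15-minute read is adequate.

The raw ratios need not match, since fluorescence favours probes near the membrane surface while the magnetic reading senses its full depth. Calibrating each readout separately absorbs that difference.

For each sample, the two estimates should therefore agree within triplicate scatter and calibration error, with neither consistently higher. Across the ten samples, magnetic plotted against fluorescent concentration should lie close to the identity line, with the loosest relative agreement near the detection limit.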